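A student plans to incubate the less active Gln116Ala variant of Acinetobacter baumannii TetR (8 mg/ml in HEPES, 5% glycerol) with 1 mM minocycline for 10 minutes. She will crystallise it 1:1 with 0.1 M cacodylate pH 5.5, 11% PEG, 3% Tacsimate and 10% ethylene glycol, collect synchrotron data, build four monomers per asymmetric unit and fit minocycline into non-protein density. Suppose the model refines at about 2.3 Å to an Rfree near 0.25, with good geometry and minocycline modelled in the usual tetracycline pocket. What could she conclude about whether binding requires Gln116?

Consider what a TetR molecule meets along the way. At 8 mg/ml it is roughly 0.35 mM in monomers, so it sees about three minocyclines per pocket. Ten minutes should be ample at these concentrations, and binding can continue in the drop, where the drug starts at 0.5 mM. Even a site weakened a thousandfold from nanomolar affinity could be mostly filled. Occupancy can therefore show that binding is possible while concealing a large loss of affinity.

The protein then experiences a fall towards pH 5.5 and meets Tacsimate's carboxylates, with no added magnesium listed. Tetracyclines normally bind TetR most tightly as magnesium complexes, so these conditions could weaken binding. However, the drug remains abundant throughout crystal growth, and weaker metal-free binding is possible. Any serious loss would give an empty pocket, which would be hard to interpret, but would not undermine a ligand that is actually seen. She should model a metal only if the density and coordination support one.

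Could the pocket instead take up PEG or ethylene glycol that she mistakes for drug? The overall Rfree would barely notice, because the ligand contributes so little scattering. At 2.3 Å, though, a reasonably occupied, substituted four-ring system looks quite different from a thin PEG chain or a few solvent molecules. Misidentification is unlikely when she is fitting existing non-protein density in the known pocket. The usual omit map and comparison of ligand and neighbouring B factors will check this for each of the four monomers, which need not all be occupied.

With that ordinary validation, she can conclude that the Gln116 side chain is not essential for minocycline to bind in the usual pocket under these conditions. It may still contribute substantially to affinity or induction, consistent with the variant's lower activity. Measuring that contribution would require comparison with wild type in solution, at neutral pH with defined magnesium.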